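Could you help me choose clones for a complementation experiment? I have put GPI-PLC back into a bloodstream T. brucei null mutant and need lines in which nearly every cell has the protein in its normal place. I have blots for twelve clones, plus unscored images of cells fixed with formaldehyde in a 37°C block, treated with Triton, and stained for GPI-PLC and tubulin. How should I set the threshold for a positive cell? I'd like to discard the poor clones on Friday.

Keep every clone until you have made new slides. GPI-PLC can be undetectable after fixation at 37°C even when it is correctly placed, so no threshold will make these images reliable. The VSG coat probably becomes cross-linked over it. Triton extracts membrane lipids without clearing that obstruction, and good tubulin staining does not exclude the problem.

First, repeat the preparation with wild-type and null cells included. Set the centrifuge to 4°C and ice both your 6% paraformaldehyde and your buffer, which is PBS, pH 7.5, with 10 mM glucose and 40 mM sucrose. Cells deprived of glucose can release VSG.

The decisive step is to get the cells cold while they are still unfixed. Immediately add five volumes of ice-cold buffer to each culture, spin cold, and wash again to remove serum. Take the pellet up gently in ice-cold buffer, add the same volume of chilled fixative to reach 3%, and allow 10 minutes at 0°C. Avoid fixing on the bench, since intermediate temperatures reportedly weaken this signal.

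After two cold washes, settle the cells on poly-lysine. Block for one hour in 5% BSA with 0.1 M methylamine and stain, both at room temperature.

Next, inspect the controls. Wild-type cells should show a patchy line along the flagellum, beside the attachment zone, and the null should lack it. The temperature effect has only qualitative support, so check your antibody on wild-type cells fixed at 0°C and 37°C, each with and without 0.1% Triton, at identical settings. A fluorescent fusion can tell you whether chilling shifts the pattern.

Finally, set your threshold from the cold-fixed null. Score the fraction of cells with the flagellar line in each clone, and compare it with wild type prepared in the same session. Choose the clones closest to wild type in that fraction and in expression on your blots.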